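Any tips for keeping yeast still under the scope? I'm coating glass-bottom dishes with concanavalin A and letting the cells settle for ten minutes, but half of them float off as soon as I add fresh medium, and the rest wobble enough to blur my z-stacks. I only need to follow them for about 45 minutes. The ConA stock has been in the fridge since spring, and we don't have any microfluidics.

I'd replace the ConA first, since it loses activity over months in solution in the fridge. Make a fresh stock at 1 to 2 mg/ml in water, ideally with 1 mM each of calcium chloride and manganese chloride, which support its sugar binding. Freeze single-use aliquots at -20 °C. Cover the glass with 50 to 100 µl for 15 to 30 minutes, remove it, rinse with water and let the dish dry.

The next suspect is the medium. YPD contains yeast mannans that compete for ConA, and glucose competes more weakly. Wash log-phase cells twice in synthetic medium and image in that too, which also lowers the background. You can attach them without glucose, but skip this if brief starvation would affect what you're measuring.

Add about 100 µl of cells at an OD600 of 0.2 to 0.5 and give them 15 minutes. Wash twice by pipetting slowly against the dish wall, never letting the glass drain completely. Losing some cells here is useful, because the loosely attached ones are the ones that wobble. Have the medium at stage temperature and wait five minutes before imaging.

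To find the cause quickly, compare old and fresh ConA with washed and unwashed cells, counting a field before and after adding medium. If all four fail, or the coating solution beads up, suspect the glass. Plasma clean it, or treat it with 1 M NaOH for 15 minutes and rinse thoroughly before coating.

Your fallback is an agarose pad, which is fine for 45 minutes if you don't need to change medium. Set 1.5 to 2% agarose in synthetic medium between two slides with tape spacers, lift one off, add 2 µl of concentrated cells and a coverslip, and seal with VALAP. Even easier, lay a small slab over the cells in your existing dish, with a damp tissue at the edge to stop it shrinking.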